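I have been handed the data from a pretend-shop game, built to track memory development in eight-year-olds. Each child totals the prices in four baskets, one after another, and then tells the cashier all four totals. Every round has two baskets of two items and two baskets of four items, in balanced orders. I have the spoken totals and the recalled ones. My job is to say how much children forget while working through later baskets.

I should expect big-basket totals to be recalled worse in their own right, although their delay starts only once the adding ends. Totals followed by both big baskets always come from small ones, so easier totals wait longest, hiding forgetting despite the balanced orders. I will fit logistic recall on child, categorical position, session, own basket size and number of later big baskets, comparing delays only where position and own size match. Position one offers no such match, so I will request rounds with varying numbers of big baskets.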